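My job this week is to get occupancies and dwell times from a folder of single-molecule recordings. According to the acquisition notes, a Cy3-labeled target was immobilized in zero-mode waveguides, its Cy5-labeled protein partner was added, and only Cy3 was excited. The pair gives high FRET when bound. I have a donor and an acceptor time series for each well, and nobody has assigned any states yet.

What could brighten the acceptor here? Binding could, but so could protein clinging to the waveguide, even without a red laser. If I threshold efficiency, a stray signal S makes an empty target read S/(S + D0), where D0 is its unbound donor intensity. At S = 0.4 × D0, that is nearly 0.3, about halfway to a bound state quenched by the aluminum. I would count false events, run real ones together, and overestimate occupancy. S wanders, so subtracting a constant won't help.

The donor tells the two apart, because clinging protein doesn't dim it. I'll build the analysis on that.

I'll begin by correcting background and bleed-through and noting where the acceptor moves alone. Then I'll throw out frames where the donor sinks below its bound level to background, since blinking or bleaching plus stray signal would resemble binding. I can't trust total intensity to flag them.

Illumination differs among wells, so each trace gets its own D0, the median of its high donor plateau. Then comes the calculation that matters, **M = A × (D − D0)²**, from each frame's acceptor A and donor D. Without a donor change, M stays close to zero.

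Each trace also gets its own threshold, because M goes as brightness cubed and pooled values would be misleading. I'll try one eighth to one quarter of the level of unmistakable anticorrelated events, make sure that sits above the baseline noise, and call everything higher bound.

How will I know it worked? The method rests on little evidence, so I'll lay my calls over both channels in the messiest wells and look for mirrored steps at both ends. I'll request a nonbinding mutant with the usual amount of labeled protein, which should be essentially eventless. I'll also ask for a concentration series, where simple binding should speed arrivals without altering lifetimes.

My report should say that M needs a steady donor plateau, may miss low-FRET binding, and carries no usable distance information.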